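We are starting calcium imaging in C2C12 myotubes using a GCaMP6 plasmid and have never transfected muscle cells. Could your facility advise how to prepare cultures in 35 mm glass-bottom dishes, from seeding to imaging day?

Transfect them as attached myoblasts and then differentiate, because mature myotubes take up plasmid poorly. Allow eight to ten days.

Coat the glass with laminin (10 to 20 µg/mL) or thin Matrigel, since myotubes peel off bare glass. Seed about 150,000 low-passage cells per dish in 2 mL of high-glucose DMEM with 10% FBS. The next day, at 60 to 80% confluence, transfect with 2 µg DNA, 4 µL P3000 and 4 to 6 µL Lipofectamine 3000. Replace the medium after four to six hours, and keep one dish untransfected to check fusion.

Near confluence, usually a day later, switch to DMEM with 2% horse serum. Feed gently every day and image after five to seven days, before contractions detach the tubes.

Image in warm HEPES-buffered Tyrode's with 1.8 mM calcium, using GFP settings, low illumination and at least 20 frames per second. Resting GCaMP6 is dim, so test with 60 mM KCl or 10 mM caffeine before deciding transfection failed. Use field stimulation for repeatable transients, report ΔF/F0, and avoid very bright tubes with filled nuclei. If movement interferes, add 30 to 50 µM of the myosin inhibitor BTS.

If only transfected dishes fuse poorly, halve the DNA and reagent. If you use GenJet instead, skip the manufacturer's suspension method, which impairs fusion. Transfect attached cells at about 95% confluence and differentiate about 3.5 hours later. Lentivirus is better if you need uniform labeling or months of experiments.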